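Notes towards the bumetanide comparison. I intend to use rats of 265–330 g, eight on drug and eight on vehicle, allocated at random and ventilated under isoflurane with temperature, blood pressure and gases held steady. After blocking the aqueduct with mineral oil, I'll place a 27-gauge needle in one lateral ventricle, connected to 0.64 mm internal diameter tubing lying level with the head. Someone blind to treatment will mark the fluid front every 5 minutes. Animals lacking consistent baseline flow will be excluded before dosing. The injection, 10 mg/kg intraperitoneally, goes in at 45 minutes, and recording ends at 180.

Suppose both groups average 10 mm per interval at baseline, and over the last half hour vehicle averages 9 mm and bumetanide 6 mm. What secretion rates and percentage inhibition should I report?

The tubing has a cross-section of π × 0.32², or 0.322 mm², so each millimetre holds 0.322 µL. Converting distance to secretion requires that the apparatus neither drives nor obstructs the flow appreciably.

An open cannula could drain stored CSF, helped by capillary pull at the meniscus. However, 10 mm per interval amounts to about 116 µL over three hours, far more than a rat's lateral and third ventricles hold. Passive emptying would also decay markedly, whereas vehicle flow retains 90% of baseline. Level tubing keeps the hydrostatic pressure constant, the needle offers negligible resistance at this flow, and evaporation from a narrow bore is slight. The oil is immiscible with CSF and a poor sink for ionized bumetanide, and any displacement it causes comes before dosing.

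Bumetanide also acts on the kidney, so fluid loss could reduce secretion indirectly. Steady blood pressure and gases remove the main routes for this, and the diuresis is roughly isotonic, making an osmotic explanation for a one-third fall unlikely. It limits claims about the site of action without altering the measured effect.

The rates to report are 0.64 µL/min at baseline in both groups, 0.58 µL/min for vehicle and 0.39 µL/min for bumetanide over the last half hour. Inhibition relative to time-matched vehicle is 1 − (6/10)/(9/10), or 33%. The 40% fall from baseline includes the 10% drift seen with vehicle. These rates describe fluid collected upstream of the block, so they exclude the fourth ventricle's contribution.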